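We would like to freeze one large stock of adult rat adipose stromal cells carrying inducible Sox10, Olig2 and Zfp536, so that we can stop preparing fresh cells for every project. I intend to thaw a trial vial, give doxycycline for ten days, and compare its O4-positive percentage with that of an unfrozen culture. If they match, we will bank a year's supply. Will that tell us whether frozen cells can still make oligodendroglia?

Matching percentages would not settle it. In these cells, Sox10 alone brings on O4 and proliferation without full conversion, so a thawed culture could stain well even if it had lost the ability to convert.

Induce frozen and unfrozen cells side by side, each with matched vector-only and Sox10-only wells. Maintain doxycycline for at least three to four weeks, preferably six, when colonies are prominent. Then count small, branched cells positive for myelin-associated glycoprotein, using O4 only as support. Bank the stock if thawed cells clearly exceed their controls and approach the unfrozen count.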